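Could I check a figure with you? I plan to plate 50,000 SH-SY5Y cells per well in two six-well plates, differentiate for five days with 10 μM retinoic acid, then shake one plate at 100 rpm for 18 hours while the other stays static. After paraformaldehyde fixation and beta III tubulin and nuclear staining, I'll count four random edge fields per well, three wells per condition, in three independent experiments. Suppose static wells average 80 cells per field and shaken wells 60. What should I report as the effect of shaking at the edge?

Let's start with the arithmetic: 60 against 80 is 20 fewer cells per field, or 25% less. Now suppose that figure misled us even though the staining and static wells looked fine. Which step could be responsible?

One candidate is fixation. SH-SY5Y cells attach fairly weakly, so shaking might loosen cells that then leave during the washes, a loss that static wells wouldn't reveal. To explain the whole difference, washing would have to remove an extra quarter of the cells. With gentle handling, that seems unlikely for cells that have just held on through 18 hours of swirling, and phase images taken before fixation would show it.

We might also worry about position. Orbital flow varies across a well, so cells could leave the edge and settle elsewhere. That would matter if we claimed death or loss from the whole well, but our question concerns only the edge. Provided we sample the same radial band in both plates, the comparison holds.

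So we report that shaking reduced the number of attached cells per edge field by 25%, from 80 to 60, with uncertainty calculated across the three experiments. We leave open whether detachment, redistribution, death or slower proliferation caused it.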